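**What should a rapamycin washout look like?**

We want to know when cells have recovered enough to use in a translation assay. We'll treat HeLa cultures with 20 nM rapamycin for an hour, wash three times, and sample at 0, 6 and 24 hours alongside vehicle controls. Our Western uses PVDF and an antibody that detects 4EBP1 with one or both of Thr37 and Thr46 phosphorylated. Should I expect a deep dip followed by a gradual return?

**Best answer**

You're following a mixture through a single number. When its constituents respond differently, that number can look normal while the composition is far from normal. Microbiologists meet this when they stain biofilms: a well's total includes both the rim and the floor, so abundant rim growth can drown out a response on the floor.

For you, the response to follow is the loss and return of doubly phosphorylated 4EBP1. Molecules left with one phosphate still light up, and rapamycin can increase their number. The dip could therefore be shallow or absent, tempting you to declare the cells recovered, or resistant from the outset. Evidence for these opposing shifts is narrow, so their size during your washout needs checking.

Since a flat band doesn't show that the drug is inactive, track the forms individually. At each time, digest 100–200 µg with a protease that leaves the epitope and both sites together. Add identical amounts of heavy standards for the single and double forms to every digest. Capture with your existing antibody, quantify each against its standard by mass spectrometry, and adjust for total 4EBP1. Call these sites recovered only when both forms match the vehicle controls.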